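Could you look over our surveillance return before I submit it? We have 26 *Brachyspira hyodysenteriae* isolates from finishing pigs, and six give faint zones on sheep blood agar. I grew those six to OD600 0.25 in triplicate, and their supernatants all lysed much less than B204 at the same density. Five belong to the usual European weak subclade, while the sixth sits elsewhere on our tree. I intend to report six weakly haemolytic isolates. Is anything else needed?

Yes, they need testing at OD600 0.55. Some strains show strong activity only in denser cultures, so your plates and triplicates can all agree and still mislead you. Start with the sixth isolate and one subclade member, then do the other four.

1. Harvest independent cultures at 0.25 and 0.55, within about 0.05, with B204 and a known weak control matched at each density.
2. Assay the supernatants on washed sheep erythrocytes. Using sterile broth and detergent controls, calculate lysis as 100 × (sample − broth)/(detergent − broth). Dilute if it saturates.
3. Compare with B204 at each density separately, correcting for multiple comparisons and considering the spread of the controls.
4. Report as weak only those clearly below B204 at both. Report any that catch up as strong in capacity and density dependent, and any not yet retested as unresolved.

The sixth may be an independently evolved weak strain, so let its phenotype decide. Since 0.55 is only a working value, go later if activity is still rising. Neither label tells you whether an isolate causes disease.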